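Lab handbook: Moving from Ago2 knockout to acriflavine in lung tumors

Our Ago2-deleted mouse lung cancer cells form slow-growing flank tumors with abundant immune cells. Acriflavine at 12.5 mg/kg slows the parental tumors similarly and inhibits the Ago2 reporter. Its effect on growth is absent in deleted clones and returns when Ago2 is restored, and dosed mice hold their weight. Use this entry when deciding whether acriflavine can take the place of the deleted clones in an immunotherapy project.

Tumors of equal size can contain very different immune populations. Deletion changes only the cancer cells, but acriflavine circulates through the whole mouse. Ago2 loss can roughly triple tumor leukocytes and depend on T and B cells, while the drug can lower leukocytes and work without T and B cells. Reporter, rescue and weight checks cannot reveal that difference.

1. Write down the drug's other activities before predicting its effect. Acriflavine inhibits topoisomerases and can harm dividing cells. At this dose, plan for about half as many tumor leukocytes as with vehicle.

2. Set up vehicle, drug, wild-type and knockout groups in both immunocompetent and Rag2-deficient mice. Give this step priority, because removing T and B cells separates mechanisms that produce identical growth curves.

3. Within each host, compute R = mean volume with intervention / mean volume of its control. Test the intervention-by-host interaction on log volumes, since separate significance tests do not show that hosts differ. When R moves toward 1 in deficient mice, adaptive immunity is needed. When it remains comparably low, adaptive immunity is unnecessary, though innate immunity may still matter.

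4. Harvest tumors around the fifth treatment day and at later times, and record CD45+ cells and subsets per milligram. The early harvest shows the direction of change before tumor size becomes a large confounder.

5. When counts are down, sample blood, spleen and knockout tumors from dosed mice. Depletion there implicates something beyond cancer-cell Ago2. Do not label it off-target toxicity yet, because inhibition of host Ago2 could also explain it.

6. Approve the swap only when immune dependence and direction of infiltration both match deletion. Otherwise, use the clones for claims about mechanism and assess another inhibitor before adding anti-PD-1. Other Ago2 inhibitors may behave differently.

The expected reversal rests on limited evidence, particularly at other doses and later times, and other labs' findings are mixed. Confirm it in your own line with steps 2 to 4.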